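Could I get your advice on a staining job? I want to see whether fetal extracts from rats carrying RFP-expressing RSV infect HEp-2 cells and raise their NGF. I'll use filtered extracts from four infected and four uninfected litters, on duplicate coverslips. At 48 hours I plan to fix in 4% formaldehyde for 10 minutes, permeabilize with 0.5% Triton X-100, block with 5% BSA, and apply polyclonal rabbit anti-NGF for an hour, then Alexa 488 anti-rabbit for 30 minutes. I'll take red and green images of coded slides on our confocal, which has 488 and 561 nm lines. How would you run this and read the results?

Let's follow the virus first. RSV is fragile and often filamentous or cell-associated, so we lose some with the debris and more on the filter. With little virus in a fetus, that could produce a false negative. We should use fresh, cold extracts and a low-binding 0.45 µm filter, and process a control extract spiked with a little stock virus alongside them. Any RFP protein carried over is far too dilute to mimic bright cytoplasmic expression at 48 hours.

Next we follow NGF. Some arrives in the extract, but washing after adsorption should remove most of it. Some of what the cells make is secreted and discarded with the medium. Formaldehyde retains the intracellular pool through Triton treatment, so our number represents cell-associated NGF, probably including proNGF.

Finally, could the green photons come from something else? RFP emits very little at 500 to 540 nm, so sequential scanning makes leakage negligible. Some red proteins have an immature green form, but it would have to rival amplified Alexa 488 staining, which is unlikely. Rounded cells and syncytia may hold extra antibody, although blocking and washing should keep that modest. Infected coverslips without primary antibody, and with matched rabbit IgG, will measure these backgrounds.

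So I would run your protocol as planned, with those controls and fixed, unsaturated settings. We score the fraction of red cells, measure background-subtracted mean green intensity within cell outlines, and average the duplicates to compare four litters with four. Red cells appearing only with infected-litter extracts indicate infectious virus. Green above both the uninfected-extract level and the staining controls indicates increased cellular NGF, and a larger rise in red cells than in their neighbours ties it to infection itself.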